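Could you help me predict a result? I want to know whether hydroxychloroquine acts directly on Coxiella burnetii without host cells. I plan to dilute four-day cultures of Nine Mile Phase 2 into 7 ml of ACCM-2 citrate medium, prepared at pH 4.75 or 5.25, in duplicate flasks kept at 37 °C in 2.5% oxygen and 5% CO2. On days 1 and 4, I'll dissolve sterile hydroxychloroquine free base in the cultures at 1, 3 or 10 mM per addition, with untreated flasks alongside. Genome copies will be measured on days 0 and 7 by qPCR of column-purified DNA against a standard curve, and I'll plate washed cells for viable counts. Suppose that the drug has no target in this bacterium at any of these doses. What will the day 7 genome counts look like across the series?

With no drug target, the natural expectation is equal growth in every flask. That requires the additions to leave the medium unchanged, however, and Coxiella depends on acidity for nutrient transport and metabolism. It grows best near pH 4.75 to 5.25, slows as the pH approaches 6, and barely replicates near neutrality.

Hydroxychloroquine free base has two basic groups, with pKa values of roughly 8.3 and 9.7, so each molecule takes up about two protons in this medium. The two additions total 2, 6 or 20 mM drug and can consume about 4, 12 or 40 mM of protons. ACCM-2 contains roughly 30 mM citrate, which absorbs about 20 mM of base per pH unit in this range and progressively less above pH 6. The highest dose is therefore enough to exhaust most of the buffering.

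As rough estimates, the 1 mM additions would raise the pH by 0.2 units in total, and the 3 mM additions by 0.6. The first 10 mM addition would take the pH 4.75 medium to nearly 6 and the pH 5.25 medium beyond 6, and the second would bring both to around neutrality or higher. The CO2 moderates this rise but cannot restore the starting acidity. Drug carryover into the qPCR is a minor concern after column purification, and the viable counts would confirm a real loss of growth without revealing its cause.

Day 7 genome counts should therefore fall with dose despite the absence of a target. They should be close to untreated at 1 mM, little changed at 3 mM from pH 4.75 but probably reduced from pH 5.25, and far lower at 10 mM, remaining nearest the inoculum in the pH 5.25 flasks. This would mimic direct, pH-dependent drug activity. To separate the two, use hydroxychloroquine sulfate or a stock titrated to the medium's pH, measure pH after each addition, and include drug-free flasks matched in pH with NaOH.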